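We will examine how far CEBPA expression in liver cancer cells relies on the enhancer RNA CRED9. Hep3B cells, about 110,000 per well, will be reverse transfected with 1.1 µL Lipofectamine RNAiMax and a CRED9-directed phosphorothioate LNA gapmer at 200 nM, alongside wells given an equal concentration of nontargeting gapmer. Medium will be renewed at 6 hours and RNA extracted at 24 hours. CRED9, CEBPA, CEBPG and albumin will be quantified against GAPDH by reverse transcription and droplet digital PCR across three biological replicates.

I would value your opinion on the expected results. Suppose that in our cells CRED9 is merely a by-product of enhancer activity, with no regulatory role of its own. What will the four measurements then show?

I first wonder what else 200 nM gapmer does. Phosphorothioate backbones bind proteins, and lipid delivery stresses cells, which could lower CEBPA and albumin. However, the control shares the dose and lipid, so with matched chemistry most of that cancels. Sequence-specific off-target cleavage would not cancel, but it would have to hit these genes, GAPDH or a regulator substantially within 24 hours. It favours long pre-mRNAs, and CEBPA is short and intronless. I expect some off-targets somewhere, but probably no large shift here.

Could cutting nascent CRED9 disturb the enhancer itself? Cleavage can terminate transcription early, but that matters only if continued transcription contributes to enhancer function, which is unlikely for a true by-product. Gapmer carried through extraction could also hinder CRED9 reverse transcription, although that would merely exaggerate the knockdown, and the medium change and purification limit it.

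So I expect CRED9 to fall clearly, while CEBPA, CEBPG and albumin, each relative to GAPDH, stay at about their nontargeting levels. The enhancer keeps working without its RNA, leaving CEBPA, its neighbour CEBPG and its target albumin undisturbed. If CEBPA did fall, I would confirm that with a second, non-overlapping gapmer before crediting CRED9.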